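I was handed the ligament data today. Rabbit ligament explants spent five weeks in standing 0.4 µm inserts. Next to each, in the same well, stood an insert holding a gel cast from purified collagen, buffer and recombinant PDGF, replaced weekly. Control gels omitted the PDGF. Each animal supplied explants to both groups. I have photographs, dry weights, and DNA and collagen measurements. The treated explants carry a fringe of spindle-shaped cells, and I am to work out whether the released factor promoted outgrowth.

My first thought is to ask whose cells make up that fringe. When a tissue containing fibroblasts shares a well for three weeks or so, its cells can end up in the next insert and bury the specimen in cells and matrix, even with these membranes. The evidence is slim and other labs have had mixed results, so with a living source I would label its cells and check the recipient myself.

But these gels were made from collagen, buffer and a protein. Nothing in them is alive. The explant is the only source of cells in each well, so the fringe is its own, and I have no reason to add lineage markers. I can do the ordinary analysis.

First, I will match each explant to its animal, well and treatment, and confirm that both groups had the same feeding and gel replacement schedule.

Second, I will code the photographs so that I cannot see the treatment, and measure outgrowth area using one boundary rule throughout. That is the main outcome, because it answers the question directly.

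Third, I will convert the DNA and collagen readings using their standard curves. I will give both the totals per explant and the values per dry weight, since a ratio alone could hide growth of the whole specimen.

Fourth, I will average replicate wells within each animal and treatment, then subtract each animal's control mean from its treated mean. The animals are my independent replicates.

Finally, I will plot those paired differences and report their mean with a 95% confidence interval. If outgrowth is reliably greater, I will write that the PDGF-loaded gels promoted outgrowth of the ligament's own cells, using DNA and collagen as supporting measurements.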